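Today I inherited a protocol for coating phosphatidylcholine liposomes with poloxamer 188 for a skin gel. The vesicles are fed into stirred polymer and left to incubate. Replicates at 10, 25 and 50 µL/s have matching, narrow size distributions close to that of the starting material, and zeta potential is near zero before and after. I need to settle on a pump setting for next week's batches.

Poloxamer 188 is nonionic, and these vesicles are essentially neutral throughout. That decides how much I can read into the matching sizes.

I would distrust agreement among three slow feeds if I were putting charged liposomes into a polymer of opposite sign. There, the first arrivals reverse their charge and are thought to stick to later ones, so every slow feed can yield about the same amount of aggregate. I would then need to try a nearly instantaneous injection into well-stirred excess polymer before dismissing rate.

Nothing in my beaker reverses charge. A vesicle that entered a minute ago has no electrostatic pull on one entering now, and the comparison with uncoated material gives me no unexplained growth to chase. I can take the replicates at face value over the range we use.

I'll choose 50 µL/s because it is convenient, at 20 seconds per milliliter, and keep the stirring and incubation as written. Each batch will get the normal size and polydispersity check before it goes into the gel.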